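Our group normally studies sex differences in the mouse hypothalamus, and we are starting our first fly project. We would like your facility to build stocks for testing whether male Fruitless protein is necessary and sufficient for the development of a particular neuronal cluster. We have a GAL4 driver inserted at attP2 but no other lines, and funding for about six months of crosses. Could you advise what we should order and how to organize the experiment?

We would compare males lacking FruM (necessity) with females producing it (sufficiency). Order the splicing alleles fruF and fruM, their matched control fruC, the deficiency fru4-40, UAS-myr::GFP at attP40, and a second and third chromosome double balancer. Try Bloomington first, then the originating labs.

1. In the first month, confirm that your driver labels a dimorphic cluster that stains for FruM.
2. In months two and three, recombine the driver with fru4-40, since attP2 and fru are both on chromosome 3. This must go through females, because male flies lack meiotic recombination. Screen about 30 lines and keep two verified by expression and PCR or complementation. Meanwhile, add the reporter to each splicing allele stock.
3. In month four, cross the recombinant to all three stocks at 25°C, where a generation takes about two weeks in practice. Include +/+ and +/fru4-40 males to detect effects of the alleles themselves.
4. Score cell number and arbors blind in 10 to 15 brains per sex and genotype, leaving month six for repeats.

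Feminized fruF males support necessity, and masculinized fruM females support sufficiency. Judge both over the deficiency. Although fruM/+ females also have one copy making FruM, they can be incompletely masculinized, so score any separately to see whether your cluster is affected. Partial effects over the deficiency may implicate doublesex. An unlabeled cell may simply have switched off the driver, so confirm losses with an independent marker. Avoid the fru-FLP knock-in for this, since it reduces fru function itself.

Unlike in mice, sexual identity here is largely cell autonomous, but these alleles affect the whole animal. Add UAS-fru RNAi to test the cluster itself, provided your driver is active by early pupal stages.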